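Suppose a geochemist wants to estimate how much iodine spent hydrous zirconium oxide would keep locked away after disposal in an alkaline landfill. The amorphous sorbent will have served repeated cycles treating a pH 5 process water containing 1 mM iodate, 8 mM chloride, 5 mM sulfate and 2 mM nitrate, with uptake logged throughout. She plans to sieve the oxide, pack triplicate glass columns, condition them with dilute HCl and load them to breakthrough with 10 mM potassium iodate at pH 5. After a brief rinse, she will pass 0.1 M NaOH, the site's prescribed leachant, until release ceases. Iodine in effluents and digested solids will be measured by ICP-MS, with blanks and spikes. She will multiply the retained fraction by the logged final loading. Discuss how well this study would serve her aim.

Multiplying a laboratory fraction by a plant loading works only if iodine is held in the same way in both solids. Several possible objections seem minor. Sodium hydroxide is harsher than many landfill waters, but it is the prescribed leachant and directly tests displacement by hydroxide. A brief rinse may leave some dissolved iodate in the pores, though probably little beside the sorbed amount. Iodine can volatilise during digestion, but spikes and the balance between effluents and solids should expose serious losses.

The history of the iodate matters more. In her columns, it meets freshly acid-conditioned oxide at ten times the process concentration, with no sulfate competing. It can fill strong and weak sites alike, and is leached soon afterwards. In service, it arrives alongside a fivefold excess of sulfate, which binds zirconium oxide strongly. Chloride and nitrate compete much less. Iodate is therefore likely to occupy a different mix of sites, and the logged loading corrects only the total amount.

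It also stays much longer in service. Over repeated cycles, iodate can diffuse into fine pores while the amorphous oxide condenses and ages around it. Any regeneration would remove the accessible portion and leave the resistant portion to accumulate. A single fresh loading reproduces none of this, so it could underestimate retention. Conversely, ageing can eliminate binding sites, and sulfate can occupy those that would have held iodate most firmly, so she cannot assume the error is conservative. Her triplicates could agree closely and her mass balance could close while describing the wrong material.

I would make one change, which is to run the same leach on sorbent that has actually been through service, omitting the acid conditioning and reloading, and measure its iodine before and after. Oxide cycled equivalently in the full process water would be the fallback. I am fairly confident that the present plan risks a materially wrong estimate of retention under the prescribed test, though I am unsure of the error's size and direction.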